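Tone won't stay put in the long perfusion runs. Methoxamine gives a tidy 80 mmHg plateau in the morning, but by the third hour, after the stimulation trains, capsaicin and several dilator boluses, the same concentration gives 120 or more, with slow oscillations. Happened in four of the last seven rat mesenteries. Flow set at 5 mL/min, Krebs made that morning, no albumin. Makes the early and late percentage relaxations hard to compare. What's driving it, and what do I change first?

My best bet is that the bed is becoming more sensitive to methoxamine, which is common over long perfusions, helped along by capsaicin removing the sensory nerves' dilator influence and possibly endothelial NO too. Slow oscillations are usually ordinary vasomotion. First move capsaicin to the end, and titrate methoxamine back to 80 mmHg before each block, starting with about half the morning concentration for late blocks.

These are the causes I'd consider, likeliest first.

1. Sensitisation and loss of sensory dilator input. Baseline pressure is normal after methoxamine washout, and acetylcholine still works at matched tone. Retitrating is the fix, along with washing out between blocks and shortening the run.

2. Declining endothelial function. Baseline is near normal, but acetylcholine responses shrink while nitroprusside responses hold. Small bubbles or solvent in the boluses could explain why only some beds do it. Use a bubble trap, prewarm the Krebs and minimise ethanol or DMSO. The CGRP released by capsaicin can also suppress NO production within an hour. This can look like the first cause, because prostanoids and hyperpolarisation keep acetylcholine relaxation normal.

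3. Oedema or obstruction. Pressure stays raised without methoxamine and despite papaverine, and the bed may look swollen. Filter the Krebs, flush the blood out promptly and check the cannula. If swelling is the problem, reduce flow to 3 or 4 mL/min or add 2 to 4% dextran. I'd hold off on albumin, which foams and binds lipophilic drugs.

To tell them apart in one run, record baseline pressure and responses to submaximal acetylcholine and nitroprusside early on. When tone climbs, wash out the methoxamine, read the baseline, retitrate to 80 mmHg and repeat both dilators. Finish with 100 µM papaverine, and check flow, temperature and pH. A separate run without capsaicin or stimulation will show how much is due to time alone. If capsaicin must stay early, check NO in companion beds after capsaicin or vehicle, using 100 nM acetylcholine with 10 µM indomethacin and 70 mM KCl (replacing sodium).

If tone still wanders, keep comparisons within the first two hours or use separate, time-matched beds. For your existing data, average pressure over several oscillations and report both mmHg and percentage of active tone, but don't treat relaxations from 80 and 120 mmHg as equivalent. Even at matched tone, NO-dependent dilators may give smaller responses after capsaicin.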